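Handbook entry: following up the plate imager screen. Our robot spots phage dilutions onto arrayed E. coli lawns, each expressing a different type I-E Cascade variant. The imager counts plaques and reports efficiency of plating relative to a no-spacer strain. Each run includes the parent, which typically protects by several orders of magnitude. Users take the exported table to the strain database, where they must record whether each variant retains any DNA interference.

A plaque reflects many infection cycles, which probably explains why partial defence can leave counts unchanged, however precisely they are imaged. Retest unprotected variants by transformation.

1. Prepare compatible empty, target (protospacer plus functional PAM) and matched escape-mutant plasmids. The last establishes that any loss depends on recognition.
2. Induce cas genes and guide before making cells competent, because complexes must be present when DNA arrives. Include parent and no-spacer strains.
3. Electroporate about 10 ng of each plasmid separately and select for it. Use at least three independent batches to estimate scatter.
4. Compute I = log10(empty / target) from colonies per microgram within batches, cancelling competence. Subtract the no-spacer value to correct for DNA quality.
5. Validate the run by confirming that the parent is near 2 and escape matches empty throughout.
6. Record reproducible, target-specific reductions as activity. Record "undetectable" only when the confidence interval includes zero and excludes 0.5, our provisional margin. Otherwise, repeat.

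Evidence for this assay's greater sensitivity is limited, so check it with a known weakened variant.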